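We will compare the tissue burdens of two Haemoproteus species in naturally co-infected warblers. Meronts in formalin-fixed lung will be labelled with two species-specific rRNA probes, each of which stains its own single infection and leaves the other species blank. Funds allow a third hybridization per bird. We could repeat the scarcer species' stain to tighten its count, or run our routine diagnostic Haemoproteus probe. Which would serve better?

Most reviewers would ask about cross-reaction, but your reciprocal controls cover that. My concern is that each population is seen through a different reagent, with nothing measuring the whole. Unequal recovery then passes for unequal abundance. One early microRNA panel can fail to register the commonest microRNA in induced neurons. Nobody knows why, but every other microRNA rises in share as a result.

Your scarcer species might likewise be merely the less visible one, and restaining it would reinforce a false ranking. In the related Plasmodium, species probes can pass controls like yours yet miss meronts in mixed infections. For Haemoproteus this is only a suspicion, but the second option tests it.

Confirm that the diagnostic probe is genus-wide and labels both species, then use it on the middle of three consecutive sections from each bird. If nothing is being missed, the species densities should add up to the genus density within sampling variation. Report any deficit as unassigned, and give each species as a fraction of the genus total.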